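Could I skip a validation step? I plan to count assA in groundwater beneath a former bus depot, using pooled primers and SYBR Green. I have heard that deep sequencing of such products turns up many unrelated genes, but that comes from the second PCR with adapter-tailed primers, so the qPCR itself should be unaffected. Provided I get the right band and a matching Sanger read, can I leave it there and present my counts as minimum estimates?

Your shortcut needs the second PCR to be responsible, but the probable cause, non-specific priming, could occur in either reaction. Both your checks can pass while most clusters from reamplified product remain unconfirmed as assA. That cluster share doesn't measure inflation.

Clone the original product, without further PCR, from one high-count and one background well. Sequence about 20 clones each, search them as DNA and protein against a general database, and read the annotations. Keep your counts if most are assA and the gel shows no extra bands. Otherwise, drop "minimum" and report apparent copies that may be inflated.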